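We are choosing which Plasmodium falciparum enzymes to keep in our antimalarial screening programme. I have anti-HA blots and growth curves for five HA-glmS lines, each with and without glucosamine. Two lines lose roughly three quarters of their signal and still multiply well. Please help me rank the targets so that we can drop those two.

Hold the ranking until you know how much enzyme remains relative to unmodified parasites. Editing alone can shift expression, and a quarter of a fourfold raised level is a full normal supply.

Culture the parent beside each line, with and without glucosamine, and compare growth. Measure each enzyme in stage-matched samples by targeted mass spectrometry of native peptides, since the parent lacks HA. Calculate W = treated tagged / untreated parent. Where W is near one, mark the target as untested and seek stronger depletion or conditional deletion. Even normal growth at low W does not prove dispensability.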